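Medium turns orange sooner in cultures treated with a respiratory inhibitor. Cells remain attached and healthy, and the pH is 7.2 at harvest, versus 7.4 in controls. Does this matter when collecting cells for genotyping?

No, this does not matter for genotyping. Cells with inhibited respiration rely more on glycolysis and release more lactate, which turns the phenol red orange sooner. A pH of 7.2 is still within the normal culture range and will not alter the genotype or harm the DNA.

Harvest as usual, rinse once with PBS, and extract the DNA or freeze the pellet. If the treated cultures have grown more slowly, collect a little more to get a similar yield. For longer treatments, just change the medium sooner if it starts turning yellow.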